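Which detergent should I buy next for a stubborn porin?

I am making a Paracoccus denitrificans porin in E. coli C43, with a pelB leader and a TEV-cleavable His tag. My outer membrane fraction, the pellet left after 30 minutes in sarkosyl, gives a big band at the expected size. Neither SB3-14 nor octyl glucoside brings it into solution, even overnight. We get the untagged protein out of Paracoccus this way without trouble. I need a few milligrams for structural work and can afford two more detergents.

Change the starting material before you go shopping. Your SB3-14 might work on total membranes with the sarkosyl step left out. Sarkosyl exposure can strand a recombinant porin in the pellet, and every detergent you try afterwards inherits that handicap. Behaviour in Paracoccus does not guarantee behaviour in E. coli, and your protein may have been folded perfectly well.

To find out, make new membranes and set up small paired extractions, with and without pretreatment, in 1% SB3-14 and in 5% Elugent. Load the same proportion of each soluble and insoluble fraction on a western, and give the sarkosyl supernatant a lane too. Look for signal that moves into solution when sarkosyl is skipped.

Don't pick the winner on solubility alone. SB3-14 can stop TEV working, so run a small digest in each detergent.

Here is a starting recipe if Elugent suits your protein. Homogenise the untreated membranes in 5% (v/v) Elugent, 20 mM Tris-HCl pH 8.0 and 150 mM NaCl, plus EDTA-free protease inhibitors. Mix overnight at 4 °C, then clarify at 100,000 × g for an hour. Bring the supernatant down to 1.25% Elugent and cycle it through a nickel column for another night in the cold. Rinse with buffer containing 30 mM imidazole and 0.25% Elugent, and step to 250 mM imidazole to elute. Digest with His-tagged TEV overnight at room temperature during dialysis to 10 mM imidazole, then collect what passes through a second nickel column. Elugent is a mixture, so finish by size exclusion into something defined, like 0.45% (w/v) C8E4.

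Inner membrane contaminants drop out along the way. Confirm the fold by checking the oligomer size and comparing boiled with unheated samples on a gel.

This advice has a slim evidence base, and the mechanism is unknown. If one of your pretreated samples gives good recovery, you can keep sarkosyl.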